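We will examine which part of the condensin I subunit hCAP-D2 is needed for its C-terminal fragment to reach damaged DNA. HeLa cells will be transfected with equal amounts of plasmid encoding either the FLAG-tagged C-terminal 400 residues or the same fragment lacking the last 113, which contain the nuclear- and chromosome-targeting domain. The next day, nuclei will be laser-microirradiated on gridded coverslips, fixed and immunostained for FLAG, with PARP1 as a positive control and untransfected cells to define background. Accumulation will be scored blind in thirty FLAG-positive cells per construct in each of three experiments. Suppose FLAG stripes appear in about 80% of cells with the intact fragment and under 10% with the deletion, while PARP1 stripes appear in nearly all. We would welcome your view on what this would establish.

Let's see what else could take us from 80% to under 10%. PARP1 stripes appear in nearly all cells, so the laser made damage and the staining worked with both constructs.

Could the shorter fragment simply be scarce? Equal plasmid does not guarantee equal protein, and truncations can be unstable. But we score only FLAG-positive cells, so those without detectable protein never enter the count. A stripe is also a local enrichment over the surrounding signal, which should survive a moderate drop in expression and can even be easier to see against less free protein. For abundance to explain this result, nearly all the deletion cells would have to be bright enough to call positive yet too dim to show an enriched stripe. That is unlikely, and it would be apparent in the images we already have.

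Next we should consider that the deleted region handles both nuclear and chromosome targeting. The remaining 287 residues come to roughly 32 kDa, small enough to diffuse through nuclear pores, so losing active import need not exclude the fragment, although it may lower its nuclear concentration. Nuclear FLAG intensity in the same images will tell us how much gets in. This bears on why the region is needed, but our question is whether the fragment needs it to reach damage, and either route gives the same answer to that.

So we would establish that the C-terminal 400 residues of hCAP-D2 can accumulate at laser-induced damage in HeLa cells, and that the last 113 are required for this fragment to do so efficiently. We would not yet have shown that those residues are sufficient, that they recognise damage directly, or that full-length condensin depends on them. If we later wanted to separate import from retention at damage, we could add a heterologous nuclear localisation signal to the deletion.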